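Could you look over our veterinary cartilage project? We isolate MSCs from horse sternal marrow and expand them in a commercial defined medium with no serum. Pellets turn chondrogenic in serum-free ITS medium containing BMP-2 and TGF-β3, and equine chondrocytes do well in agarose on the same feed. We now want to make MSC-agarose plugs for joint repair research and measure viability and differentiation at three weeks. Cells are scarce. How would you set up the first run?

Spend your first cells on finding out whether they need some expansion medium during induction. Human marrow MSCs grown serum-free can perish in agarose on a feed that supports both their pellets and embedded chondrocytes, so your two controls cannot settle this. For human cells, continuous 5% SPE-IV expansion medium protects survival and leaves differentiation possible. That comes from a single lab, and both your species and your product need their own validation.

Make your chondrogenic medium with 0%, 2.5%, 5% and 10% expansion medium, matching the added growth factors throughout. If cells run short, prioritize 0% and 5%.

Set first-passage MSCs in 2% low-melting agarose, using 900,000 per 100 µL plug. Replace the medium every day for three days and every two to four days subsequently, always with the assigned supplement.

At about day 10, examine undigested plugs from each group with a live/dead stain. At day 21, assess intracellular procollagen IIB, after confirming that your antibody works on horse chondrocytes. Adopt a dose only if it passes both checks.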